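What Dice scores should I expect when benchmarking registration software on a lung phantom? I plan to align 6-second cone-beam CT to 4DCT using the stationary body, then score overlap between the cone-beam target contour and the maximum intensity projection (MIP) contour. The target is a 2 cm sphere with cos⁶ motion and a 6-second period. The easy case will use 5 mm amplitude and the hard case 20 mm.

Best answer: An overlap score measures alignment only if both images depict the same shape, and yours treat time differently. A maximum projection preserves a position even if it is occupied in just one phase. A single fast reconstruction needs that position to be occupied across many projection angles, or it leaves only a blur too pale to contour.

In your hard case, the MIP will show the whole track, while the cone-beam contour will hug the exhale end. Even perfect registration will score badly, and you would conclude that the software can't handle large motion.

Expect Dice near 0.8 for the easy case and around 0.3–0.5 for the hard one. Don't read those as points on a smooth difficulty curve. The fast envelope matches the MIP volume as far as 10 mm amplitude and then caves in, staying near 5 cc from 15 mm onward. That is 1.2 times the sphere's own volume, and only about a third of the MIP at 20 mm. Keep fast-scan benchmarks at 10 mm or below. For the 20 mm case, substitute a 60-second scan and confirm that its contour is within 1 cc of the MIP before you score the software.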